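A quick look at fixed brain stained for GFP can persuade you that a broadly expressed reporter is mainly neuronal. Astrocytes make it too, but stain faintly until the sections are heated. Fixation probably blocks antibody sites, and these thin cells drop out of sight first.

A nearly flat thioflavin T trace can likewise suggest that an amphipol polymer has stopped amyloid-beta from aggregating. Electron microscopy nevertheless reveals plenty of fibrils, which the polymer may be screening from the dye. Each mistake treats a probe's failure to report as proof that nothing is there.

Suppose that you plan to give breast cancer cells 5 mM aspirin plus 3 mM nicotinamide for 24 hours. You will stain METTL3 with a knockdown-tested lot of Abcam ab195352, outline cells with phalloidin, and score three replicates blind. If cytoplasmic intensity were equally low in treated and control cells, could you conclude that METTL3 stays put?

This negative would also rest on a single binding reagent, which cannot register a target that it cannot reach. Cytoplasmic METTL3 matches the astrocytes and the unlit fibrils, so a real gain could be recorded as no response.

The conclusion would be unsafe, because ab195352 barely stains that pool, although it detects it on denaturing blots. Its epitope may be hidden, but heat retrieval is not known to help, and there is no correction factor. Proceed as follows.

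1. Stain with Proteintech 15073-1-AP, diluted to distinguish control from METTL3-depleted cells in nucleus and cytoplasm alike.
2. Blot whole-cell lysates and both fractions from each condition, including purity markers.
3. Where possible, express tagged METTL3 in depleted cells and compare tag and antibody staining.
4. Calculate background-subtracted ratios only after confirming cytoplasmic detection, and report each compartment too.
5. If you have only ab195352, measure distribution by fractionation and blotting.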